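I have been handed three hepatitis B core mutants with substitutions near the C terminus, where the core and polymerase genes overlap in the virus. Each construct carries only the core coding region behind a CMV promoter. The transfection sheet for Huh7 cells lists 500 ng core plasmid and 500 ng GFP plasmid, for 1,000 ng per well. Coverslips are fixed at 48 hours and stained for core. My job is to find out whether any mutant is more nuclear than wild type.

A 1:1 cotransfection with mutations in the overlap makes me look at what the second plasmid is. When people supply polymerase to make up for a damaged polymerase gene, it tends to hold core in the cytoplasm and can weaken a nuclear phenotype. In that design I would start with polymerase plasmid below one-fifth of the core plasmid mass.

Here the second plasmid encodes GFP, and the core constructs cannot make polymerase. Nothing in the well supplies it, so that limit does not apply and there is no helper to titrate. I will keep the mix as written and do the ordinary comparison.

1. I will establish the wild-type baseline at a few core doses and times, balancing DNA with empty vector. Wild type can be substantially nuclear at 24 to 48 hours or at low expression, so I need to see how it behaves in our cells.

2. I will transfect wild type and all three mutants side by side with the planned 500 ng of each plasmid, fix them together, and use one antibody and one set of microscope settings.

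3. I will have someone code the slides, then classify about 500 core-positive cells per sample as mainly nuclear, mainly cytoplasmic or mixed. I will do this in three independent experiments.

4. I will blot lysates from parallel wells to check that core levels are comparable. A poorly expressed mutant could look nuclear simply because there is less of it.

5. I will follow up any shift by fractionation and Western blotting, remembering that this may miss a small change visible by imaging.

If a mutant is reproducibly more nuclear than matched wild type at similar expression, I can report that as its phenotype in this expression system. The transfections can go ahead.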